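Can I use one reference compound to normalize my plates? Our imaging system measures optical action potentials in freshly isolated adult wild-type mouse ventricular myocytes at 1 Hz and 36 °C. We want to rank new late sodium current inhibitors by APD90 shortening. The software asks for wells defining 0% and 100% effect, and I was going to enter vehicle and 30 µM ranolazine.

That choice could turn your ranking upside down. Expect 30 µM ranolazine to increase APD90 in these cells, so a compound that shortens it would receive a negative score. Ranolazine still inhibits late sodium current, but apparently affects other currents as well. The scarcity of IKr in mice does not protect you from this, and neither does an optical readout.

Try 10 µM eleclazine as the reference. It is more selective and shortens APD90 in wild-type myocytes, suggesting that even their small late current influences repolarization.

Start with a pilot plate holding separate vehicle, ranolazine and eleclazine wells, imaged on the same schedule. Compute 100 × (APD90 after − APD90 before)/APD90 before for each cell. The available evidence is modest, so adopt eleclazine only once its shortening clearly exceeds your vehicle drift.

Confirm late current inhibition by voltage clamp at the screening concentration, including for candidates that lengthen APD90. They could be real blockers with additional targets. Do not carry the ranking over to humans, whose repolarizing currents differ.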